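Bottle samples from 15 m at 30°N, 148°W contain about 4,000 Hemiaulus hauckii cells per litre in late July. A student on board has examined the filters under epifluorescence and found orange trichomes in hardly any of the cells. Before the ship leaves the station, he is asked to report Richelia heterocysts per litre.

**Are these hosts necessarily empty?**

No. Nearly all could contain Richelia that fluoresces red, like chloroplasts, and is invisible on filters.

**How can he find out?**

He should count live, netted cells from many chains on glass, crush them gently, and disperse their contents. Using epifluorescence that passes red, he should score trichomes with terminal heterocysts regardless of colour.

**What should he report?**

Heterocysts per litre equals 4,000 × the fraction of scored hosts that are positive × mean heterocysts per positive host, with both ratios taken from the crushed cells.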